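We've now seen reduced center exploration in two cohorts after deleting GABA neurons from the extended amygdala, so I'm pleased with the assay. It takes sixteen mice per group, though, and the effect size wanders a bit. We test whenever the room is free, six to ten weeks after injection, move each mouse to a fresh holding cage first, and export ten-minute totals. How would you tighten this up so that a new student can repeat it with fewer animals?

I would check for seizures first. Broad GABA neuron ablation in the BNST or central amygdala can make mice epileptic by six to ten weeks, and a fresh cage may provoke a seizure. Seizures and the sluggishness afterward can register as center avoidance, so they could explain some of both your effect and its variability.

Before using more mice, score your videos blind for arrests, head nodding, forelimb clonus and falls, and check for unexplained deaths, taking any findings to your veterinarian. Video misses subtle seizures, so record video EEG in both groups over several home-cage days, the transfer and the test. Analyze with and without seizures and their recovery periods. If mice are epileptic, even the remaining difference may not be anxiety, so try acute reversible inhibition, again with EEG.

Then fix the timing, although effect sizes will wander with sixteen per group even in a perfect assay. Book the same two or three hours each day, and test at one early interval, such as four weeks after injection, give or take three days, confirming cell loss and checking EEG then too. Interleave coded groups and avoid the two days after cage changes.

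Drop the fresh holding cage, since it adds a novelty exposure of its own. Handle mice for two minutes daily for three to five days, acclimate them in their home cages for an hour, and transfer them directly by tunnel or cupped hand. Use a holding cage afterward to keep them away from untested cagemates. If your effect depends on that initial transfer, compare both ways under EEG before retaining it.

Re-export your existing recordings in one-minute bins. Ten-minute totals can dilute an early difference or hide one that develops late. Plot center time, distance and immobility, and check the effect against test time, weeks since injection and lesion extent. Freezing or circling can also register as center avoidance. Then fix one primary measure and window for future cohorts. The fraction of distance traveled in the center is useful if locomotion differs.

Give the student a one-page protocol with measured light levels (about 30 to 50 lux, unless yours already works), center boundaries, cleaning and drying times, saved tracking settings, seizure scoring and blinded histological exclusion rules. Have them practice on spare mice.

Keep sixteen for that first standardized cohort, then recalculate. For 80% power, twelve per group requires a standardized effect of about 1.2, and ten requires about 1.3.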